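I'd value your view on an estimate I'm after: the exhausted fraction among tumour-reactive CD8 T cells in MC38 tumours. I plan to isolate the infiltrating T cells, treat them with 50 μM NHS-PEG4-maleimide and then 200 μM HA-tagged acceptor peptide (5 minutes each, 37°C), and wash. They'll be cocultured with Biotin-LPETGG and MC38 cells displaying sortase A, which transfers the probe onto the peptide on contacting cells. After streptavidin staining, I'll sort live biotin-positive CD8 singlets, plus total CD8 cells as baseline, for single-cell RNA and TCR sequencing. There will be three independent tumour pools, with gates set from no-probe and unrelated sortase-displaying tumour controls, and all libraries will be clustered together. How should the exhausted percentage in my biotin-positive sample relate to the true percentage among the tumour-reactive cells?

The percentage carries over if exhausted and non-exhausted reactive cells are about equally likely to land in your gate. So could one subset pick up much more acceptor peptide? NHS esters react with amines across all the surface proteins, so coating doesn't depend on any subset marker, and every cell gets a large supply of acceptors. Bigger cells will carry somewhat more, but the reactive cells you're comparing are all antigen-experienced and broadly similar in size. To skew the fraction, one subset would need so little peptide that it stayed below the gate despite sustained tumour contact. That seems unlikely here, where modest coating differences should mostly change brightness among positives.

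Exhausted cells still recognise antigen and form contacts, and labelling doesn't require them to divide or secrete cytokines. Your unrelated tumour control sets the threshold for incidental contact, and joint clustering keeps the definition of exhaustion consistent.

I'd expect the biotin-positive exhausted percentage to approximate the true percentage among tumour-reactive cells, and probably to exceed that in total CD8 cells. Report it with the spread across your three pools.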